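Cysteine labelling is meant to reveal how compactly a new protein sits inside the ribosome, where buried sites escape the label. But even exposed sites label differently between constructs, possibly through shielding, so an extended chain can seem the more compact.

A picture test is meant to measure noticing changes. But people also reject an altered picture when they cannot recall the original, so poor retrieval can pass for sharp discrimination. Each readout has an unintended contributor.

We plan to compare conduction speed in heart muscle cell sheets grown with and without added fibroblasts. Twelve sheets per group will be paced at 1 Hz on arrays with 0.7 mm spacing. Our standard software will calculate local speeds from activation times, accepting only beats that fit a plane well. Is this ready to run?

Sparse sampling gives speed an unintended contributor too, probably because timing gradients in different directions partly cancel.

| Readout | Intended property | Also responds to |
|---|---|---|
| Labelling | Compaction | Construct's plateau |
| Rejections | Discrimination | Failed recall |
| Array speed | Local conduction | Unresolved detours |

Fibroblasts may fragment the front, masking slowing or even suggesting acceleration. That is an extrapolation from cortex, where coarse grids make complex waves seem faster and flatter and can invert rankings.

The plan therefore needs a pilot, which the plane-fit filter cannot replace. Map both kinds of sheet optically at about 0.05 mm. Downsample progressively to 0.7 mm, redetecting activations each time, and plot speed against spacing. Rely on the array's ranking only if the finer maps preserve it.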